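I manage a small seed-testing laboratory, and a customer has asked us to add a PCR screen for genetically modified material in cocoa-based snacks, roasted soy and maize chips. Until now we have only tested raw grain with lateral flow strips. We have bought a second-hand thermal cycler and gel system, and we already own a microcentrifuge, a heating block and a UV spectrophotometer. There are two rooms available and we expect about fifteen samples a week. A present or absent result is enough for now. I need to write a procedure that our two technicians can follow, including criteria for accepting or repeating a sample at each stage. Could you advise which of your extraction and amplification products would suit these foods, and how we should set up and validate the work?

I don't supply products, but I would choose a food DNA kit such as Qiagen DNeasy mericon Food or Macherey-Nagel NucleoSpin Food, with any hot-start master mix. CTAB extraction is cheaper but slower. Cocoa often needs defatting and extra inhibitor removal.

Keep grinding and extraction in one room, with a separate enclosure for master mix, and cycling and gels in the other. Work one way, with dedicated pipettes and coats. Extract duplicate 200 mg portions of homogenised sample, scaling to 2 g for poor yields. A 260/280 of 1.7 to 2.0 is ideal, but don't reject on the ratio, since UV-absorbing contaminants don't necessarily inhibit PCR at working dilution. Accept extracts on amplification of soy lectin, maize invertase or, for cocoa, a general plant target.

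Screen for 35S and NOS using published ISO 21569 or EU reference methods, with products under 200 bp because processing fragments DNA. Add event assays for soybeans such as MON89788, which both miss.

Accept runs only with clean extraction and PCR blanks and a detected 0.1% reference material. Report detected when both duplicates are positive, and not detected when both are negative but their plant control and a spiked reaction amplify. Otherwise dilute fivefold or re-extract, reporting a second failure as inconclusive.

Validate each food with both technicians on several days, requiring at least 19 of 20 detections at your claimed limit and no false positives. Include low-purity extracts, since an abundant plant target can amplify while trace GM material is missed. Send initial positives to an accredited laboratory for confirmation.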